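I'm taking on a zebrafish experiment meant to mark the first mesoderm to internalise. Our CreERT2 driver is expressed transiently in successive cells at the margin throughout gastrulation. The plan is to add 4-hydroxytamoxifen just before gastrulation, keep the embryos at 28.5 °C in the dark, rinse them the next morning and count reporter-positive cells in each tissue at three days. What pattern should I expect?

Every cohort will use this promoter while the inducer is available. Starting early therefore doesn't select the first arrivals, and differences in marking may instead follow how much enzyme each cohort has made.

If the driver builds up during gastrulation, I should expect the late derivatives to be labelled best, and I might wrongly call them early. Mouse T-CreERT2 shows about a threefold skew in that direction, probably from rising expression. I can't carry that number over to fish, and a flat or falling driver might show no late bias. To find out, I'll stain induced early and late gastrulae together for the oestrogen receptor domain and measure nuclear signal at identical settings.

An earlier pulse with a quick rinse is tempting, but leftover drug and weak Cre could just give me a few cells of uncertain origin. I'll vary the start instead. I'll split a morphologically staged clutch, begin treatment at successive stages through and beyond gastrulation, and compare tissues' labelled fractions within each larva. The tissues that lose label soonest as I delay treatment are the ones I'll assign to the earliest cohort.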